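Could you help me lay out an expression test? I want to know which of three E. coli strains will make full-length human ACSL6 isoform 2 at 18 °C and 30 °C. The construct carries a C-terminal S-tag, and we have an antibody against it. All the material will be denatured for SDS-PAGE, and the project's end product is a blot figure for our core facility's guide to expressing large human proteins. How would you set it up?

Your construct fits this purpose. I would question it if you wanted enzyme rates, because ACSL6 isoform 2 in E. coli membranes is roughly tenfold less active with a C-terminal S-tag than with N-terminal hexahistidine. Results differ between labs, so kinetic work calls for a check against untagged enzyme. But all your material ends up denatured on a gel, and you only need to see whether the whole chain is made. A tag at the far end is well placed to show that.

1. Confirm by sequencing that the insert is complete and in frame with the tag. Calculate the expected mass of the fusion.
2. Transform each strain with the construct and, separately, with empty vector, so you can recognize background bands.
3. Grow the cultures to mid-log phase and save an uninduced sample of each.
4. Split each culture, induce at the two temperatures and record the harvest times.
5. Collect equal amounts of cells, judged by optical density, and solubilize them in reducing SDS sample buffer. Heat every sample in the same way. If protein sticks in the wells, use gentler heating, as membrane proteins can aggregate on boiling.
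6. Run the samples beside a size ladder, transfer them and stain the membrane for total protein to confirm even loading.
7. Probe for the S-tag, keeping the exposure below saturation. Look for an induced band near the expected mass that is absent from the empty-vector lanes. Chains that terminate early lack the tag and will not appear.
8. Repeat from fresh colonies to confirm which conditions work reliably.

Describe the figure as evidence of full-length expression, since a denaturing blot does not report on folding or function. Keep the C-terminal S-tag, and list the strain and temperature combinations that consistently give the full-sized band.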